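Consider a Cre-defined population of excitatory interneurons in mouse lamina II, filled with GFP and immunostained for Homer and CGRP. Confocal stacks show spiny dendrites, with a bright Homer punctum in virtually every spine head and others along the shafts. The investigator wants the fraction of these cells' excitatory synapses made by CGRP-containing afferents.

A postsynaptic marker must be judged on the cells being counted. Where spines often lack detectable Homer, as on GRPR neurons, counts fall short and viral PSD95-tagRFP is appropriate. Here the cells' own spines stain consistently, so standard Homer counting is suitable.

Conceal the CGRP channel and sample Homer puncta in filled spines and shafts by a fixed rule, throughout the dendritic field and across several sections per mouse. Restore the channel, then divide the number apposed by CGRP boutons by the number sampled.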